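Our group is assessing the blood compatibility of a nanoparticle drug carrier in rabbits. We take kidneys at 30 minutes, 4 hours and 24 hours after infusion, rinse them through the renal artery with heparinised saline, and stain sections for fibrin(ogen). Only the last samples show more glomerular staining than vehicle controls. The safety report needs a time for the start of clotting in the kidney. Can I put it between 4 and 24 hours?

That interval tells you when deposits able to survive an arterial rinse became detectable. Loose coagula could have formed much sooner and left through the renal vein, making those kidneys look just like the controls. Your report might then imply a safe period that does not exist.

Repeat the early collections without heparin. Under deep terminal anaesthesia, tie off and remove one kidney with its blood inside, then flush the other with saline. Promptly cut both into thin slices and place them in cold 4% paraformaldehyde for about 24 hours before cryoprotection.

Plasma will inflate fibrinogen-positive area in the unrinsed kidney, so count individual aggregates verified with a fibrin-specific or platelet marker. Take your threshold from unrinsed vehicle kidneys with identical handling times, which allows for clotting after removal. Compare like preparations, with rabbits as replicates.

This reasoning is borrowed from limited mouse brain work, so pilot it. An early increase on the unrinsed side alone suggests washout. List first aggregates and first rinse-resistant deposits separately, and sample sooner if 30 minutes is positive.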